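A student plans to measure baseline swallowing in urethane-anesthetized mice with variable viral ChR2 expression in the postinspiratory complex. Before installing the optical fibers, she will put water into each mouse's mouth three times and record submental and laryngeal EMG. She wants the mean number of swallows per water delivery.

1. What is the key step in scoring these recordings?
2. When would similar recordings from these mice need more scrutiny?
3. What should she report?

1. She should count the ordinary paired submental and laryngeal bursts following each water delivery. These are the standard reference swallows.
2. Extra scrutiny is needed when light drives a postinspiratory complex with reduced, uneven ChR2. That can produce laryngeal-first bursts that lengthen with the pulse and must be reported as ambiguous. Her only stimulus is water, so this light-evoked response cannot enter her data.
3. She should divide each mouse's swallow total by three, keeping deliveries without a swallow as zeros, and report that mean as usual.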